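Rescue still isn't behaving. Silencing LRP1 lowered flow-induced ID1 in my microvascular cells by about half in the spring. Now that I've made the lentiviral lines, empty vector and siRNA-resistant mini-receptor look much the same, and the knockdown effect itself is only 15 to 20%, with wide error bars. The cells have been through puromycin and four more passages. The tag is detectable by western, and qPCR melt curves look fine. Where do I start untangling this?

Start by recovering the knockdown effect, because a noisy 15 to 20% drop is too small to show a rescue. Run early-passage parental cells and both lines with control and LRP1 siRNA, static and under flow, measuring ID1 and endogenous LRP1.

1. If ID1 induction is weak in the lines even with control siRNA, passage and selection have probably blunted the response, which is my best bet. Transduce younger cells, select briefly and use them within two passages.
2. If LRP1 depletion is below about 70 to 80%, reoptimize transfection with fresh siRNA. Use primers or an alpha-chain antibody that miss the mini-receptor. Clean melt curves say nothing about knockdown.
3. If parental cells have also lost induction, check the serum lot, starvation and delivered shear, since ID1 is very sensitive to serum BMPs.
4. If the effect returns but rescue fails, check surface expression and the percentage of positive cells, which a western can't show. The mini-receptor may also lack a necessary ligand-binding region.

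Include a second siRNA, because the spring result could have been off-target, and compare fold induction within each run. If stable lines keep losing the response, transduce young cells without selection and assay within a week.

If the effect stays small despite good induction and depletion, match the spring's serum level and flow duration. Plentiful ligand can make a BMP co-receptor dispensable, though LRP1 may not behave that way.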